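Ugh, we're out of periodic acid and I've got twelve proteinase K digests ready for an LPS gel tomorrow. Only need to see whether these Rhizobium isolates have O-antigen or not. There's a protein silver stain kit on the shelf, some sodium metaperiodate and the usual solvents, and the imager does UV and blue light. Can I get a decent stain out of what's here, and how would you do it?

Yes. Use the metaperiodate in place of periodic acid, then stain with the silver kit. In acidic fixative it oxidises the LPS sugars in the same way, and you only need white light to see the result.

Run 5 to 10 µl of each digest on a 12 to 15% gel, keeping the dye front on. Fix for at least an hour in 40% ethanol and 5% acetic acid. Make the oxidiser fresh by dissolving 0.7 g of metaperiodate in 55 ml of water, then adding 40 ml of ethanol and 5 ml of acetic acid. Oxidise for 10 minutes and wash in ultrapure water three times for 15 minutes, since leftover periodate causes background. Pick up the kit at its sensitiser step and stop development before the gel yellows.

Include a known smooth strain, remembering that E. coli K-12 is rough. O-antigen appears as a slower cluster, smear or ladder above the fast band of lipid A and core. Rhizobium often lacks a tidy ladder.

If everything is faint, repeat with 20 to 30 minutes of oxidation. If an isolate shows only the fast band, rerun it at three times the load before calling it rough, so save some of each digest.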